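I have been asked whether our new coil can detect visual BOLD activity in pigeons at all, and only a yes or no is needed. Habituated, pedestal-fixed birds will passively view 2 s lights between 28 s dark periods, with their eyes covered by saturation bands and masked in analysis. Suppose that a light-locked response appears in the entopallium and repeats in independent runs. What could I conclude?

Eye movements can masquerade as activation, but the bands and masking deal with that.

I also notice that the subjects have a long wait and no incentive, conditions in which alertness tends to ebb. Habituated pigeons doze, and trials spent behind closed lids probably drag the average down. If I needed the waking amplitude, I would withhold water overnight and give a sip during each light.

But to mislead me here, dozing would have to produce a false yes. My birds may well sleep through some trials, yet diluting a response can't create a repeatable, light-locked signal in visual tissue that the coil is unable to detect. A blank result would be ambiguous, whereas the positive one that I'm supposing stands however many naps it includes. I'll keep the viewing passive and, given that result, report that the coil detects visual responses.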